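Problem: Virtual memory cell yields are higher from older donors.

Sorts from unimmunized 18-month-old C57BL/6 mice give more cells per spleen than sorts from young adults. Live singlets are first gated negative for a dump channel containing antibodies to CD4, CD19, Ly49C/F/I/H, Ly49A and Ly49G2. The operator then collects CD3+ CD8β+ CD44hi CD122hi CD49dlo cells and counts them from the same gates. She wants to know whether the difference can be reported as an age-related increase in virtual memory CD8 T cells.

Yes, the ordinary reading is appropriate. Such comparisons go wrong when Ly49+ CD8 regulatory T cells remain in the CD44hi CD122hi CD49dlo gate. Those cells reach their maximum in middle age and do not seem to depend on T-bet, so they distort counts unevenly across ages and genotypes unless they are separated by Ly49.

Here, the dump channel already contains antibodies to Ly49C/F/I/H, Ly49A and Ly49G2. The collected cells are therefore Ly49−, and continued accumulation with age is what that population is expected to show. No further split or correction is needed.

Proceed with the usual analysis. For each mouse, multiply the final gate's share of live splenocytes by the total live spleen count, then compare the age groups. List the dump antibodies in the methods so that readers know which cells were counted. Other labs' findings on these populations are mixed, so check that the increase holds across your individual animals and sorting days, and report it for the strain and tissue you examined.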